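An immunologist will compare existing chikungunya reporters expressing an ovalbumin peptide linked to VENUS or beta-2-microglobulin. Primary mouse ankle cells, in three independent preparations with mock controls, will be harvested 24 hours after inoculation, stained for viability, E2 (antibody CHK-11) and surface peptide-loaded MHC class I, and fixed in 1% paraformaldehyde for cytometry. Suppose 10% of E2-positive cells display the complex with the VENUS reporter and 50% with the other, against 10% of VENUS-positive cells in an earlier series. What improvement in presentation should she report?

The marker defining infected cells has changed from VENUS fluorescence in the earlier series to E2 staining in this one. The two need not identify exactly the same cells, so could the new gate account for the higher percentage?

To do so, it would have to select very different populations for the two reporters. Here both are assessed with the same antibody against the same viral protein, in the same cell preparations, with identical timing and fixation. Any general difference in sensitivity between E2 and VENUS is therefore shared by both arms. The VENUS reporter also gives 10% with either gate, which suggests that the choice of marker has little effect on this readout. Most importantly, the comparison of 50% with 10% is made entirely within the new experiment and does not depend on the earlier series.

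She should report a fivefold increase in the proportion of live E2-positive cells displaying the peptide–MHC class I complex at 24 hours, from 10% with the VENUS reporter to 50% with the beta-2-microglobulin reporter, a gain of 40 percentage points. She should show the paired values from the three preparations, with gates set against the mock controls, and calculate the uncertainty across those preparations. The earlier 10% can be mentioned as agreeing with her baseline.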